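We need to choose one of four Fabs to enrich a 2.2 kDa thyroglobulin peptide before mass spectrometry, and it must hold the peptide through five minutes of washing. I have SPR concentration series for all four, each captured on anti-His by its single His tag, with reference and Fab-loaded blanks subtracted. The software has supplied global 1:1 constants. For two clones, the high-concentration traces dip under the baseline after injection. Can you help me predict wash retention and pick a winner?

The fraction retained is roughly exp(−kd × 300), with kd in reciprocal seconds, but do not use the software's values yet. Peptide dissociation alone cannot take a trace below baseline. Unless peptide is binding your reference, it is probably triggering Fab release, which blanks cannot capture. Forcing those curves to zero would exaggerate kd and could eliminate your best clone.

Check the reference, then inspect all four series for negative tails or sagging association. Keep the global fits for unaffected clones. For the others, fit dissociation alone, from the end of injection, to R = A × exp(−kd × t) + offset, with the offset free to be negative. Rank retention using these kd values.

As a cross-check, fit association before any downturn to R = Req × (1 − exp(−kobs × t)). Plotting kobs against concentration should give a line with an intercept near kd.

The correction is approximate and not independently confirmed. If kd rises with concentration, or the ranking changes with different windows or without the top concentration, remeasure using biotin capture. Finally, confirm the winner in the format your enrichment will use.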